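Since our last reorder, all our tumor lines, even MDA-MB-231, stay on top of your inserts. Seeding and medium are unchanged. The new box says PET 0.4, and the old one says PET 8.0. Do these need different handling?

The new inserts have the wrong pore size for migration, and no change in handling will fix that. Those numbers are pore diameters in micrometres. Tumor cells such as MDA-MB-231 can squeeze through 8.0 µm pores, but cannot cross 0.4 µm ones, which are meant for co-culture and barrier assays.

- Reorder 8.0 µm PET inserts using the catalogue number on the old box, so that the diameter and any coating also match.
- Compare your order with the packing slip. If you ordered 8.0, request a replacement. Otherwise, ask whether unopened packs can be exchanged.
- Exclude the migration runs done with the new box, since they say nothing about your cells' motility.

When the replacements arrive, use your usual protocol with MDA-MB-231 as a positive control. Meanwhile, label the 0.4 box clearly, because the two are easy to confuse at the hood.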